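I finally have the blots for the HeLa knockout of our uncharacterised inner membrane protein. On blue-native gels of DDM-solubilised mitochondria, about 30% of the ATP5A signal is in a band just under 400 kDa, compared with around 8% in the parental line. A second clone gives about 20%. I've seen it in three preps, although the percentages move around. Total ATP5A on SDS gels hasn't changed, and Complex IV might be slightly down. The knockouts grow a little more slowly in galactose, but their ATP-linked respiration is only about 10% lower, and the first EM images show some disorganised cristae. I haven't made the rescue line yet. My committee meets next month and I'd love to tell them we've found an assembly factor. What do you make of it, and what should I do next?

Two clones make this promising, but Coomassie can itself split F1 from Fo, giving a band of this size. That could account for the parental band and some of the scatter, and a more fragile ATP synthase that sheds F1 in DDM and dye would explain the increase at least as well as faulty assembly. Altered cristae or lipids could cause that, and the Complex IV dip might indicate impaired mitochondrial gene expression.

1. Start the rescue in both clones now, using a tag suitable for later pulldowns.
2. Remeasure the percentages on high-resolution clear-native gels, with no Coomassie in samples or buffers. Run the same extracts on blue native, and compare DDM and digitonin (4 to 6 g/g protein). If the excess subcomplex disappears without dye or in digitonin, favour instability. Check dimers too, since they shape cristae.
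3. Measure ATP6, ATP8, COX2 and mtDNA copy number to look for a broader defect.

I'd tell the committee you have a candidate affecting ATP synthase assembly or stability. Calling it an assembly factor needs rescue, interaction and pulse-chase evidence.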